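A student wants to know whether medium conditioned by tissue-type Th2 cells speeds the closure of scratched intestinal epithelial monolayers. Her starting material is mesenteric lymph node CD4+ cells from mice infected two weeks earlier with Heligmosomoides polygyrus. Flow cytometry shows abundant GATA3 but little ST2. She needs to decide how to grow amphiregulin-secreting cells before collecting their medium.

Culture the cells for five days with human IL-2 (100 U/mL) and mouse IL-33 (25 ng/mL), without anti-CD3/CD28. This follows from how the producers arise.

Their development requires priming followed by a tissue signal. Infection supplied the priming, making IL-4 and anti-IFN-γ unnecessary. IL-33 supplies the remainder.

Yield equals live cells multiplied by the GATA3+ST2+FOXP3− fraction. Anti-CD3/CD28 shrinks that fraction despite IL-33, and proliferation does not compensate, so yield falls too. Conventional polarization would therefore leave her testing amphiregulin-poor medium. TSLP raises yield only alongside IL-25, each at 25 ng/mL.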